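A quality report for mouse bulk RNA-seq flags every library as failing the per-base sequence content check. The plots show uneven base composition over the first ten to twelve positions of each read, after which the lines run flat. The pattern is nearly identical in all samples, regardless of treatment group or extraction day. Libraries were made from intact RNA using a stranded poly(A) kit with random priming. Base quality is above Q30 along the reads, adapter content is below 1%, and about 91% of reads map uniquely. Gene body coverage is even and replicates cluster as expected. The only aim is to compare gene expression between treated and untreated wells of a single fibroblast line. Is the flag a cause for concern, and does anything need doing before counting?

No, the flag is harmless, and nothing needs correcting before counting. Uneven composition over the first ten to twelve bases is the normal signature of random priming, which favours some start sequences over others. The check assumes an even composition at every position, so good RNA-seq libraries routinely fail it. Because the bias is the same in all your samples, it effectively cancels when you compare each gene between groups.

There is no need to trim those bases. They are essentially real transcript sequence, and removing them would only tidy the plot without changing which fragments were captured.

You can carry on with your existing alignments:

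1. Count reads per gene with featureCounts or a similar tool, using an annotation that matches your genome build. Count fragments if the reads are paired.
2. Set the strandedness correctly. Most stranded poly(A) kits are reverse stranded, which is -s 2 in featureCounts, and a very low assigned fraction usually means you have chosen the wrong direction.
3. Give the raw counts to DESeq2 or edgeR, including extraction day in the design if both treatments were represented on each day.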